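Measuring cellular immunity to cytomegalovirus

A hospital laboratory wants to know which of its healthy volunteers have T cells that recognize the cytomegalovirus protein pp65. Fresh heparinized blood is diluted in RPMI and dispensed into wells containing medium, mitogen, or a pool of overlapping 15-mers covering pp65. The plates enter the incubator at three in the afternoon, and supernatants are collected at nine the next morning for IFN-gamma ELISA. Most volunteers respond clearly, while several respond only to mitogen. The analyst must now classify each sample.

Peptide pools become a concern when diluted whole blood is cultured for about a week. The response then depends on continued stimulation of dividing cells, and blood proteases probably remove short peptides too early to sustain it. Recombinant protein is the safer antigen for such cultures. The evidence for that effect is preliminary and differs among laboratories, so anyone adopting a seven-day protocol should check both formats, at both durations, in sensitized and unexposed donors.

These plates, however, were harvested after eighteen hours. Circulating effector cells release IFN-gamma soon after meeting their peptide, and nothing has to sustain them through days of proliferation. The pool suits this assay, and there is no reason to replace it or repeat the work.

The analyst should proceed normally. Confirm that each volunteer's medium well is acceptably low and that the mitogen well is positive. Subtract the medium value from the pp65 value, and apply the laboratory's established cutoff. Volunteers who respond only to mitogen are reported as having no detectable pp65 response in this assay.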